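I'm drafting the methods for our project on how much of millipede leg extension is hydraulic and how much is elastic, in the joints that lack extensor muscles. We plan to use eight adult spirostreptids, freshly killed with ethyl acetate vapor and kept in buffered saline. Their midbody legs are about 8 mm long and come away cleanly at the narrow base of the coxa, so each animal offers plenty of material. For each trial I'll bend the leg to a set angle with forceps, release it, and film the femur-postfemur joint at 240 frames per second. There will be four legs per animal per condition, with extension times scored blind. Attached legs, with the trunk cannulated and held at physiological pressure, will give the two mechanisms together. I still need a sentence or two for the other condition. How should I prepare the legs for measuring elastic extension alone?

Taking a leg off removes the trunk as a source of pressure, but it only removes hydraulics if fluid can leave the leg freely. Bending a joint reduces the space inside it. If the hemolymph is trapped, your forceps will pressurize it, and that pressure could help straighten the joint on release. On film, this would look just like elastic recoil of the joint.

That makes the clean break at the narrow coxal base less reassuring than it seems. A small opening could be closed by folded membrane, torn muscle, clotted hemolymph or the mount itself. Saline will prevent drying, but it won't necessarily keep that passage clear. I can't say how often a leg would seal, but the error would tend to inflate the elastic share, and neither replication nor blind scoring would reveal it.

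Active contraction is much less of a worry, since the animals are dead and the joint has no extensor. Any effect of ethyl acetate on the tissues should be shared by both conditions, because the legs come from the same animals. Opening the leg does carry a risk, as a cut near the filmed joint could damage its membrane or the flexors that cross it. Cutting at the proximal end of the prefemur should leave those largely undisturbed while bypassing the narrow base.

I would therefore use detached legs that have been deliberately cut open, and mount them without squeezing the stump. I am fairly confident that this will leave too little pressure to matter. For the methods, you could write, "To measure elastic extension alone, legs will be detached at the coxa and transected under saline at the proximal end of the prefemur, leaving the hemocoel open to the bath and the femur-postfemur joint intact. Each leg will be fixed by the side of the femur without compression, checked for an unobstructed opening, and then bent, released and filmed as for attached legs."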